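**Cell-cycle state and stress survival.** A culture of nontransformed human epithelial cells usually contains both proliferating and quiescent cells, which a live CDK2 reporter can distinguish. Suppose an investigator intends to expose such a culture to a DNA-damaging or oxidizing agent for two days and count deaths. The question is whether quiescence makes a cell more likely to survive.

The customary design labels cells once, before exposure, but those labels do not hold. Stress quickly renders a fifth to most of the cycling cells quiescent, so matching survival in the two groups cannot exclude protection.

Instead, image CDK2 activity every 12 minutes, before and throughout exposure. Plot survival separately for lineages that were already quiescent, those that become CDK2-low, and those that continue cycling. The last class survives worst, though counting early deaths there may overstate the gap. Cross-check by giving stress and vehicle to wild-type cells and p21 knockouts, which lack spontaneous quiescence.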